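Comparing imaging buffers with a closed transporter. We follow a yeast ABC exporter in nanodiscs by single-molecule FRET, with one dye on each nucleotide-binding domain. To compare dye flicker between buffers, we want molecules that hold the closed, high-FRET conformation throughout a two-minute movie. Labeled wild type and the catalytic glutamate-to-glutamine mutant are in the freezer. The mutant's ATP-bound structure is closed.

Most people would simply add ATP to the mutant. Its structure, however, shows abundance rather than persistence. This mutation holds TmrAB shut for tens of minutes but leaves bovine MRP1 reopening after about half a minute, like wild type.

1. Prepare mutant, wild type with 1 mM orthovanadate, and untreated wild type, all with 5 mM Mg-ATP and saturating substrate. Vanadate needs hydrolysis and leaves some transporters mostly open, so both traps need testing.
2. Incubate until the high-FRET fraction plateaus, and record that occupancy. Ten to twenty minutes is an untested first guess. Keep ligands present so molecules can reclose.
3. Record long, dim movies, because short traces hide cycling. Report molecules that never close and omit them from kinetics.
4. Measure bleaching from irreversible signal loss, since it truncates dwells. Calculate 1/τ_closed = 1/τ_observed − k_bleach.
5. Accept only a trap that clearly outlasts untreated wild type. Keeping half closed for two minutes requires τ_closed above about 175 seconds. Failing that, compare buffers within closed segments only.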